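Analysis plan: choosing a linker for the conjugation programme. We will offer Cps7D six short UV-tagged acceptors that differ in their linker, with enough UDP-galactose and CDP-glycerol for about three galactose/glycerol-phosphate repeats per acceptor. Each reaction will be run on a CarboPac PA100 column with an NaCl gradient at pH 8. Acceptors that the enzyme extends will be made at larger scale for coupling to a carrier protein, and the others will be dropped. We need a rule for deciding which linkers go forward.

Classify each acceptor by high-percentage PAGE, and drop none because its HPLC peak stays in place. With this enzyme and column, adding galactose moves a short acceptor earlier and adding glycerol-phosphate moves it later, so the shifts roughly cancel over a complete repeat. Short tagged acceptors can gain at least five repeats with little change in retention. Our target of three lies in that range, so a rule based on loss of the starting peak could discard the best linker.

Each acceptor will be assessed as follows.

1. Prepare the complete reaction, a sample of unreacted acceptor, and a reaction containing enzyme and both donors without acceptor. The last is required because untagged polymer made from scratch also stains and could make a useless linker look successful.
2. As the initial loading, mix 10 µl of each sample with 10 µl of 2 M sucrose.
3. Run the three samples side by side on a 25% polyacrylamide gel. It separates by size and charge and reveals extension that the column obscures.
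4. Stain with Alcian blue/silver.
5. Score an acceptor as extended when its reaction contains products absent from both control lanes.

The outcome will be recorded as extension detected or not detected. We will not convert bands into repeat numbers, because the gel's resolution at one to five repeats is not established.

An acceptor with no extension on the gel will be incubated with each donor separately and examined by HPLC, where single transfers give visible shifts. A shift will be recorded as single-transfer activity, so that the acceptor is not wrongly listed as inert. HPLC will also serve for any later work on intermediate to long polymers, which elute later with increasing length.

Every linker that gives acceptor-dependent extension on the gel will go forward to scale-up, including those whose chromatograms look unchanged.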